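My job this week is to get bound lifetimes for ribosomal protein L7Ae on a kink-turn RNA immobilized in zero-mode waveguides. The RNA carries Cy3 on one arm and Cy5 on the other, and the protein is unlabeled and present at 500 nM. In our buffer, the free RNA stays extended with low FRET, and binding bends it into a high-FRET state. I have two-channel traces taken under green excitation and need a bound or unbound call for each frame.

These signals come from two dyes on the same tethered RNA. The laser excites Cy3, and when the protein bends the RNA, more energy passes to Cy5. The donor falls as the acceptor rises, and both return when the protein leaves.

Waveguide traces can mislead when the protein in solution carries the acceptor. Copies stuck to the surface then add wandering red signal without dimming the donor, and efficiency reports false binding. That case calls for scoring frames with A × (D − D0)², where D0 is the unbound donor level. My protein has no dye, however. Whatever amount sticks to the walls, it adds no Cy5 emission. Ordinary FRET efficiency is the right tool, and I'll proceed as follows.

1. I'll subtract background from both channels and correct the acceptor for donor bleed-through.
2. I'll keep wells containing one RNA with both dyes active, and remove blinks and everything after either dye bleaches. A dark acceptor could otherwise pass for protein release.
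3. I'll calculate E = A/(A + D) for each remaining frame, using the corrected acceptor and donor intensities.
4. I'll locate the low and high states in the E histogram. Aluminum can quench Cy5, so I'll use the observed peaks instead of values expected on glass.
5. I'll put the cutoff midway between the peaks and call frames above it bound.
6. I'll overlay the calls on both channels to see that transitions coincide with opposing steps and that the levels between them are flat.
7. I'll convert runs of bound frames to durations using the frame time, treating those cut short by bleaching or the end of the movie as incomplete when I estimate the lifetime.

With two separated states and steady baselines, the midpoint cutoff is all this dataset needs.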